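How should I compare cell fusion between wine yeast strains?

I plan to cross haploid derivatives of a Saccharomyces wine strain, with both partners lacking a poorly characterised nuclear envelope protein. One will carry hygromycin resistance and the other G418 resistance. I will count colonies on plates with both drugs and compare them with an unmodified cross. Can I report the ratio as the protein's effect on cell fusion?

The nuclear envelope location is what catches my eye. Such a protein could matter after the cells have merged, and your plates demand successful growth as well as fusion.

There is a clear precedent in Cryptococcus deneoformans. JEC21 × JEC20 crosses lacking the nuclear fusion gene KAR5 on both sides yield around a third of the normal colonies, although joined cells fuse about as well as ever. Whether the shortfall arises from fewer pairs or from later losses is unresolved. For your protein and yeast, treat this as a possibility to test.

Give one partner a fluorescent label that can pass into the other, making sure it adds no second resistance. Run mutant and control matings together. Score about 100 joined pairs from each, and calculate the proportion labelled in both cells. The Cryptococcus conditions are 24 hours on V8, but use your own mating medium and a time when control zygotes are easy to see.

Report your ratio as colony yield, and base any claim about fusion on the labelled pairs.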